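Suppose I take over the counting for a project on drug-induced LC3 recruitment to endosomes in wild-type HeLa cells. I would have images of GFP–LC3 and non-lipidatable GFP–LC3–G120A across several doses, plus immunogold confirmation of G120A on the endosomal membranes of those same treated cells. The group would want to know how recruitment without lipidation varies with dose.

Ordinarily I'd compare the reporters in wild-type cells, and the weakness is that a diffuse mutant can conceal recruitment. That happens with poliovirus, dengue and Zika in HeLa cells, where G120A puncta emerge in ATG5 knockouts.

Here, though, immunogold already places G120A on the target membranes in wild-type cells, so I have no false negative to uncover. I'll stay with these cells, compare ones of similar brightness, subtract each reporter's vehicle baseline, and plot endosomal puncta per cell against dose.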